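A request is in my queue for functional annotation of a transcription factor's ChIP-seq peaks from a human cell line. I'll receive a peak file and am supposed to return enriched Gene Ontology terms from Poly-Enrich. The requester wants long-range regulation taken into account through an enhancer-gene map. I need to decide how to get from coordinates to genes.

Many distal peaks have no supported link in an enhancer map, and their handling decides whether the map is worth using. If I drop them, I shouldn't expect a significant improvement on nearest-gene assignment. If I give them to the nearest gene, most maps deliver one. Rescued signal that the catalogs overlook is the likeliest explanation, but sheer peak number could account for it too, so I won't present those genes as proven targets.

For the map, I'll take cross-cell-type DNase and FANTOM5 enhancers with ChIA-PET, FANTOM5 and DNase-correlation links together. I won't enlarge the intervals to 1 kb, because the odds strongly favor that making things worse. Peaks farther than 5 kb from a transcription start site get their linked genes. Unlinked ones get the nearest start site, and so do promoter peaks.

If the priority were avoiding false individual pairs, I'd stay with plain nearest-gene assignment, which is more specific. This request is for enrichment, so I'm going with links first and proximity for everything left.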